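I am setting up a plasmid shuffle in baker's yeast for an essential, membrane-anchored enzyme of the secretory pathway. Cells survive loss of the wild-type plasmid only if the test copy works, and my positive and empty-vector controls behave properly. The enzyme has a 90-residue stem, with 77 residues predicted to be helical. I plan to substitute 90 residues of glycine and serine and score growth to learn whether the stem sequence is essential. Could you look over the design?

Add two constructs before you start: a minimal linker of about 4 residues and an intermediate of about 46. With your present design, an empty plate could simply mean that the linker was too long. Flexible chains can reach much farther than helices of equal residue count, and a half-length version can work where the matched one fails.

I estimated the intermediate as (1.5 × 77 ÷ 3.5) + 13, using the span in ångströms per helical and extended residue and adding your nonhelical residues. This matches only maximum reach and has not been validated, which is why you should bracket it.

Shuffle all three beside wild type, using the same promoter, and draw your conclusion from the best grower. Full rescue by any linker shows that the sequence is unnecessary for growth under those conditions. If none rescues, check expression and localization before counterselection and try further intermediate lengths.

Growth can conceal a partial defect, so measure lysate activity per unit of enzyme before claiming normal activity. Stability and assembly need their own assays.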